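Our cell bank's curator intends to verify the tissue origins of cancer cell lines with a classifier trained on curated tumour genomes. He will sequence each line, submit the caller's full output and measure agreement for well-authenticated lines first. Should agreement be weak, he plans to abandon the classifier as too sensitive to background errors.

Giving up then would be premature. In tumour genomes, for one attention network and pipeline, deleting one artefact class repairs roughly four-fifths of the loss from unfiltered calls. Cell lines may differ, so he should check.

Keeping the model and authenticated lines constant, he should score full output, passing calls, and full output lacking the failed calls of whichever substitution and context most exceeds training levels. A large recovery warrants excluding those calls permanently. Otherwise he should test other classes before settling for broad filtering. For the verification itself, he should apply every filter, including germline removal.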